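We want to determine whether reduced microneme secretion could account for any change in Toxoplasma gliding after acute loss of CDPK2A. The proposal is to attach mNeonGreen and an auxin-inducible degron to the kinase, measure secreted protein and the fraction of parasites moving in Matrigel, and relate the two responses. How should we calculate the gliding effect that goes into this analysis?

Most people would calculate V − A, the tagged line's moving fraction in vehicle minus that in auxin. Let P be the untagged parent's fraction. Provided auxin leaves the parent unaffected, the total deficit is

P − A = (P − V) + (V − A).

The usual calculation omits P − V. In one CDPK2A mNeonGreen-degron line, that term holds the whole deficit, so secretion could falsely appear unrelated to gliding. With an HA degron, V matches P and A is roughly V/2. Therefore use HA, and measure both tagged line and parent under both treatments before relating gliding to secretion.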